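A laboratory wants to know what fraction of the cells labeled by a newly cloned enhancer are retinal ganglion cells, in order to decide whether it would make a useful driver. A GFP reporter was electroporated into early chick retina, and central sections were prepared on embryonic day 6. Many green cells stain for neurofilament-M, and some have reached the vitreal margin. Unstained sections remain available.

Start from how a cell acquires its label. Neuronal precursors of each class switch on neurofilament-M and the RA4 antigen transiently. A fixed section therefore gives N = G + A + H + B + P, the labeled ganglion, amacrine, horizontal, bipolar and photoreceptor cells. N alone cannot determine G. Selecting inward-migrating or vitreal cells still leaves contributions from A and H.

A narrower label removes terms. Until roughly day 6, Islet1 gives I ≈ G + h + c. Here h is a small horizontal population identified by Prox1. The term c represents cholinergic amacrine cells, which lack Prox1 but begin showing choline acetyltransferase (ChAT) on day 6.

It follows that G ≈ I − h − c. Stain for all three markers, count green cells having Islet1 but neither Prox1 nor ChAT, and divide by all green cells in those confocal planes.

The equation is approximate because it rests on mostly qualitative co-staining. Test it with Brn3a on neighboring sections. From day 7, Islet1 gains further terms and the subtraction fails.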